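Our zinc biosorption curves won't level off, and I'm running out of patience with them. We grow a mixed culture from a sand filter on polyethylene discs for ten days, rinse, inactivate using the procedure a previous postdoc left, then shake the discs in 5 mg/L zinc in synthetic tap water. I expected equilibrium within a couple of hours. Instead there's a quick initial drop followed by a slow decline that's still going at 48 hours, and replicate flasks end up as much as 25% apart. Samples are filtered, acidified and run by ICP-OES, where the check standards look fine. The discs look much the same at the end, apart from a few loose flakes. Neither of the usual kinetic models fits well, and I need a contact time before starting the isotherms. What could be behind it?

My best bet is that the biofilm survives inactivation or regrows, adding biological uptake to rapid surface binding. Check whether the inherited procedure uses azide: preservative doses (0.02 to 0.2%) may be far too low for an established biofilm, and inhibition reverses after rinsing. Other candidates are rising pH precipitating zinc, especially near 8, and slow diffusion into the matrix or its iron and manganese oxides.

Run your current discs alongside freshly fixed ones (2.5% glutaraldehyde, two hours, well rinsed) and bare discs. Follow zinc and pH at 0, 2, 6, 24 and 48 hours, and plate scraped biofilm on R2A at both ends.

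If only your current discs yield colonies and keep removing zinc, switch to fixation, accepting some change in binding sites. If pH climbs, hold it near 6.5 with 5 mM MES. Losses with bare discs indicate precipitation or surface adsorption. If dead, buffered discs still drift, extend to 96 hours and choose when daily uptake changes by under 5%.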